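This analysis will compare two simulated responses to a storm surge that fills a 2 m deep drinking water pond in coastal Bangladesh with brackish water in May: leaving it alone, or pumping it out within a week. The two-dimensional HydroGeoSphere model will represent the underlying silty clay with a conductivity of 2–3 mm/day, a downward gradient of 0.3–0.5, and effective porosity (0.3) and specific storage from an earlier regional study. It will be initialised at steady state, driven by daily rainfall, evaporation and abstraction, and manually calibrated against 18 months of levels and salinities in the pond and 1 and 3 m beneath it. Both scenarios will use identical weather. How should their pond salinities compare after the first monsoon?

Let's start with where the salt can go. Conductivity times gradient gives us downward seepage of about 0.6–1.5 mm/day, or roughly 7–18 cm over a four-month monsoon. That is under a tenth of a 2 m water column, so little salt leaves through the bed. Monsoon rain is roughly 1.5 m, partly offset by evaporation. It dilutes the untreated pond, but only overflow and abstraction export much salt. Pumping removes most of it at once, just before the rain arrives.

Could the borrowed porosity and specific storage upset that? Porosity controls how far salt penetrates the clay: at 0.3, we get roughly 0.25–0.6 m by advection over the monsoon. A different plausible value would shift that front and the predictions beneath the pond, but barely change the water flux. With specific storage of roughly 0.001 per metre, a 2 m head change across a few metres of clay releases only about a centimetre of water. We would need errors of well over an order of magnitude to rival rainfall, and the calibration also constrains the pond's behaviour.

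We should also ask whether emptying the pond draws salt back in. It could temporarily reverse the gradient, but even a few millimetres a day for a month supplies only about 10 cm of pore water. A week of flooding will itself have salted just the top few centimetres of clay. We might therefore see an early rebound while the pond is shallow, particularly if the groundwater is saline, followed by strong dilution as it refills.

So we should expect the pumped pond to be substantially fresher after the first monsoon, probably near its pre-surge salinity if emptying is thorough. The untreated pond should improve but remain brackish, retaining very roughly half its post-surge concentration, depending on overflow and use, and probably needing further monsoons to recover.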